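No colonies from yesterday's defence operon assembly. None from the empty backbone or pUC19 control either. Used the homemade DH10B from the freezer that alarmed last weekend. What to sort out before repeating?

Sort out the competent cells first. With pUC19 failing too, they most likely warmed up during the alarm and lost competence, which refreezing won't restore. Your assembly hasn't really been tested, so keep any that's left at -20 °C.

Transform 100 pg of pUC19 into one suspect aliquot and into cells you trust from another freezer, using the same plates. Usable cells, at 10^7 CFU/µg, give about 100 colonies from a tenth of the recovery, though I'd want 10^8 or better for a large assembly. If only the trusted cells work, bin the old batch and buy or make more, once you know the freezer is holding temperature.

If both fail, check the antibiotic and its concentration (100 µg/mL ampicillin for pUC19), try a fresh dilution of the control DNA, and check your heat shock or electroporation settings. Growth on plain LB only shows that the cells are alive, so don't rely on that to clear them.

To save a day, transform 2 µL of the leftover assembly and the empty backbone into the good cells at the same time, recovering for an hour in SOC. If the controls come back but the assembly doesn't, check the fragments and overlaps, and try 30 °C with expression repressed, since defence operons can be toxic. If you get colonies but whole-plasmid sequencing shows different inactivating mutations, DH10B may be selecting for broken copies, so transform the assembly directly into a strain known to maintain the active system, or try your assay strain.

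Warn anyone else with competent cells in that freezer, too.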